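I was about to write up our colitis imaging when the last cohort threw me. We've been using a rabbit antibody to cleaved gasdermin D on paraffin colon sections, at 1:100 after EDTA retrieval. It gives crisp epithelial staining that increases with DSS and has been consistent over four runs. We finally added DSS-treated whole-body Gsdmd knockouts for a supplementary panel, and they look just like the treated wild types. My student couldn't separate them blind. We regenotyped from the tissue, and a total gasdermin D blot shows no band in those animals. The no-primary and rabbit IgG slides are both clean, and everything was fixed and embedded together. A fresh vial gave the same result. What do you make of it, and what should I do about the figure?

Your antibody is almost certainly binding something other than gasdermin D in these sections. The knockout is well verified, and the fresh vial argues against a spoiled reagent. Clean IgG and no-primary slides don't test what this antibody's binding site recognizes. The target could be another protein induced or cleaved during injury, which would explain the reproducible DSS response.

I'd pull the staining as evidence of gasdermin D cleavage, along with its quantification from all four runs. Cleavage may still be happening, so I'd rebuild the figure this way:

- Blot isolated colonic epithelium from untreated and DSS-treated wild types alongside treated knockouts. Look for the roughly 30 kDa N-terminal fragment, which must be absent from the knockouts. Isolate quickly with protease inhibitors, since detached cells start dying. Banked whole colon also works, but won't establish an epithelial source.
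- Your antibody may still work on a denaturing blot. Check that it detects caspase-1-digested but not intact recombinant mouse gasdermin D. Digest some inhibitor-free wild-type lysate too, since detecting the recombinant fragment doesn't guarantee detecting it from tissue.
- If you need images, test an independent clone on your existing wild-type and knockout blocks, mounted on the same slide and scored blind. I wouldn't spend more than one titration trying to rescue the current stain.
- If no clone passes, use the blot with knockout-validated total gasdermin D staining, described as showing expression only.

Without a convincing fragment, drop the cleavage claim, but treat the blot as inconclusive, especially if the digested lysate is also blank. Either way, report the failed validation with the clone and lot, and tell anyone in the lab relying on this stain.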